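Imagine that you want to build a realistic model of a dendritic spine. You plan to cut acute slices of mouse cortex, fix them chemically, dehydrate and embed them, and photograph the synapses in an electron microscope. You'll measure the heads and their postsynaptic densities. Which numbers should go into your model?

Copy the measurements straight in, and you may get just over half the head volume that high-pressure frozen tissue would give you. Fixed heads are about a fifth narrower, yet the densities aren't detectably shorter. Whether that reflects shrinkage or swelling in the frozen tissue is still open, and different labs get different results.

So run the model raw, then again with head widths and lengths times 1.22 and volumes times 1.81, sparing the densities. If your conclusion flips, check your own material against frozen samples. If it stands, keep the raw numbers.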